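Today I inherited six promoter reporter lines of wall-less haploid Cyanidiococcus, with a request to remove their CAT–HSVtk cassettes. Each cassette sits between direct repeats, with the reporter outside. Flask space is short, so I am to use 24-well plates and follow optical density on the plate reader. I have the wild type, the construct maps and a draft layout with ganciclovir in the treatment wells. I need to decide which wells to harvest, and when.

A rising density will identify recombinants only if cells with the cassette stop growing. Ganciclovir achieves that in Galdieria, but Cyanidiococcus carrying this fusion is only slightly held back. I would get green wells and harvest mostly unchanged cells. Moving to plates does nothing to fix that, so I must change the drug first.

I'll use 5-fluoro-2′-deoxyuridine, or 5-FdU. HSVtk phosphorylates it to 5-FdUMP, which blocks thymidylate synthase.

First, I'll transfer every line into MA without chloramphenicol, since cells that excise the cassette become sensitive again.

Second, I'll center the layout on 10 µg/mL 5-FdU, about 41 µM. That figure has support in just one haploid background, and I can't assume my lines will match it. Each line and the wild type will get 0, 2.5, 5, 10, 20 and 40 µg/mL. I'll include medium blanks and humidify the plates to limit evaporation.

Third, I'll assess them on day 7. I want a concentration at which most reporter cells are dead and wild type survives. Dead cells still scatter light, so I'll look under the microscope as well. If all doses only slow growth, I'll try another HSVtk substrate before giving up on the marker.

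Fourth, I'll return the apparently dead wells to the incubator. Those are the ones to harvest when they recover, probably near day 21. I'll book four weeks in case plates run slower, and set up several wells per line because a small inoculum may contain no recombinant.

Fifth, I'll isolate clones from recovered wells. Each must give the shortened product across the locus, give no product with cassette-specific primers, and fail to grow in chloramphenicol. The reader cannot distinguish excision from an HSVtk mutation, so I won't hand back a line on its growth curve alone.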